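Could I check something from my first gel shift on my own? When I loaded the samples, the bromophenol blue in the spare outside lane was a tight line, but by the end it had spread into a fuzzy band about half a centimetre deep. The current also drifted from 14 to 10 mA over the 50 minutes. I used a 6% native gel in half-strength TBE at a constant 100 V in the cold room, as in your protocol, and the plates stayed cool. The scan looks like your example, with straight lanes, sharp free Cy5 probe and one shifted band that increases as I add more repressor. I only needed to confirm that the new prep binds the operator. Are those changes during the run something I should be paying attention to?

No, both changes are normal, and your gel sounds as though it worked well.

Bromophenol blue is a small molecule that diffuses readily, and a continuous TBE gel has no stacking effect to keep it tight. Spreading to half a centimetre over 50 minutes is unremarkable. Your sharp free probe is the better guide to how the gel ran.

The current commonly falls at constant voltage because ions redistribute and the resistance rises. A gradual drift from 14 to 10 mA, with cool plates and straight lanes, needs no adjustment.

A single shifted band that grows as you add repressor, matching the example, is the confirmation you wanted that the new prep binds the operator. Save the scan with the prep details and run conditions, and go ahead with the protein.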